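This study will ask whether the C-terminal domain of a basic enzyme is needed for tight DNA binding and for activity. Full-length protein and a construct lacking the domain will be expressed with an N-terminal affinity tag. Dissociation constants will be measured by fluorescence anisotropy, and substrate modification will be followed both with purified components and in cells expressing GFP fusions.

The natural first analysis is to compare the two tagged proteins on one short duplex and assign the difference to the domain. We will not rely on it. In at least one enzyme of this kind, an N-terminal Twin-Strep tag with an enterokinase site weakens only the truncation, creating a severalfold defect on short DNA. Simply removing the tag is also insufficient there, because the untagged truncation's deficit appears only on longer duplexes. Our analysis will test for both effects.

**Primary comparison.** Both proteins will be prepared untagged, by the same procedure, and checked for residual nucleic acid. Each will be titrated against 1 nM labelled duplexes of 20, 40 and 60 bp, with lengths adjusted if the enzyme requires it. At each length we will calculate R = Kd(truncation)/Kd(full-length), with uncertainty from independent titrations.

**Use of tagged data.** If tagged measurements are needed, we will split each preparation, cleave one half and mock-treat the other. After confirming complete cleavage, we will titrate all four samples against one short and one long duplex. R will be calculated separately for the cleaved and mock-treated pairs. The tagged comparison will be retained if cleavage leaves R unchanged within error on both duplexes. Otherwise the untagged values will be used.

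**Activity.** We will measure catalysis whatever the binding result, since a truncation can bind well and still work several times more slowly.

**Cells.** Each protein will be expressed with GFP at the N terminus and, separately, at the C terminus. The truncation will be compared with full-length protein of matching orientation. Any disagreement will be reported as tag dependence, because it cannot identify which fusion behaves like the native enzyme.

**Decision rule.** We will assign a binding defect to the deletion only when it persists after the tag is removed or moved, and we will name the duplex lengths at which it does.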